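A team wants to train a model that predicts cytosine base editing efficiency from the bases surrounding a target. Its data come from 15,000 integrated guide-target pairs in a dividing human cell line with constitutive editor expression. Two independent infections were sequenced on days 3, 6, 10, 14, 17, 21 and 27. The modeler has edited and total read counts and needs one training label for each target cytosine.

Suppose active cells make up a share w of the culture, with edited fraction e. Reads measure roughly w × e. Permanence keeps e from falling, but a growth cost s gives w(t) = w₀exp(−st) / [w₀exp(−st) + 1 − w₀], regardless of coverage. Labels from about day 21 onward can therefore shrink and differ between infections, and the model would learn that distortion.

This cause is unproven and its timing may vary, so plot the time course. Select consecutive days, provisionally 10–17, with near-maximal editing and agreement across days and infections. Within each infection, calculate label = Σ edited reads / Σ total reads over those days.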